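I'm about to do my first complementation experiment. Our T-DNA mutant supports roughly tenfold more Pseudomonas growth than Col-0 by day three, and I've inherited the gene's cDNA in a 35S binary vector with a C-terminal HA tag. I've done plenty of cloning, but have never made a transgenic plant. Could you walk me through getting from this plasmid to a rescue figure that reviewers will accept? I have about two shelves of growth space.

Transform the mutant by floral dip and aim to show rescue in three independent homozygous lines. Allow eight to ten months.

1. Sequence the construct, checking that HA is in frame with no intervening stop codon. Make sure its plant marker differs from the mutant's. SALK lines carry kanamycin resistance, though often silenced, and SAIL lines carry Basta resistance.
2. Transform Agrobacterium GV3101, adding pSoup if the vector needs it. A quick Nicotiana benthamiana infiltration and HA blot can catch a bad construct early.
3. Grow about 20 confirmed homozygous mutants under long days. When they have plenty of unopened buds, dip in bacteria at OD600 0.8 in 5% sucrose with 0.02 to 0.05% Silwet L-77. Cover overnight and repeat a week later.
4. Select a few thousand T1 seeds, expecting up to about 1% transformants. Keep around 20, blot for HA, and harvest each separately.
5. Score about 100 T2 seedlings per line and keep four or five expressing lines that segregate 3:1. Selecting on plates saves shelf space.
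6. Grow ten resistant plants per line and find those giving fully resistant T3 families. Recheck HA, since silencing can appear, and confirm the mutant background with primers that distinguish the native gene from the cDNA.
7. Grow Col-0, the mutant and three lines together under short days, with positions randomised. Add an empty vector line if possible. Infiltrate at four to five weeks using your established dose, typically OD600 0.0002, and count bacteria on days zero and three from six to eight plants per genotype.

Run three independent experiments. Plot individual log CFU per cm² values, compare by ANOVA with Tukey's test, and show the HA blot and genotyping alongside. Rescue means growth significantly below the mutant and close to Col-0.

For that blot, sample infected and mock leaves on days one and three, because 35S output may fall, hold steady or rise after Pseudomonas infiltration. Results vary between labs, so check your own lines. A reduced level can still rescue, but if rescue fails, too little protein could be the reason.

I'd also dip an untagged genomic construct with its native promoter now. It answers reviewers' concerns about overexpression and is your fallback if 35S stunts the plants or HA disrupts function.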